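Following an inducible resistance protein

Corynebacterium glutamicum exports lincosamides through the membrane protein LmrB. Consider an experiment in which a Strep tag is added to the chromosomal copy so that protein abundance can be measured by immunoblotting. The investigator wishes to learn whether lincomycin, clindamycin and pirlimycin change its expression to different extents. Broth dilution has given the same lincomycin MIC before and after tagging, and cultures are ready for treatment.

Agreement on lincomycin establishes nothing certain about its analogues, for which the same tag might reduce resistance as much as eightfold. How often this happens is unknown. MICs are therefore determined in parallel for parent, tagged and knockout strains on each drug. The parent-to-tagged ratio measures loss, while the tagged-to-knockout ratio measures remaining protection. A reporter with partial loss remains serviceable if the second ratio is consistently large. Its own MICs must then govern dosing, lest treatment halt growth, and it must serve as the reference for mutants derived from it.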